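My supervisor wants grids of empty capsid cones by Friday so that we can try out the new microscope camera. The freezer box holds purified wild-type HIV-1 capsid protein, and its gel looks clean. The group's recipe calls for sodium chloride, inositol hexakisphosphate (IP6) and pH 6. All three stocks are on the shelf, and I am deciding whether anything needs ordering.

Salt choice would worry me with HIV-2 protein, which generally refuses to assemble in NaCl, even at 3 M with IP6. That protein responds within minutes to 1 M glutamate and needs pH 7.0 for cones and tubes, since acid gives it mostly spheres. But mine is HIV-1, which needs no glutamate and forms cones under our acidic conditions. I will follow the existing recipe and order nothing. Assembly results do differ among labs, so I will confirm cones on one stained grid before preparing the rest.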